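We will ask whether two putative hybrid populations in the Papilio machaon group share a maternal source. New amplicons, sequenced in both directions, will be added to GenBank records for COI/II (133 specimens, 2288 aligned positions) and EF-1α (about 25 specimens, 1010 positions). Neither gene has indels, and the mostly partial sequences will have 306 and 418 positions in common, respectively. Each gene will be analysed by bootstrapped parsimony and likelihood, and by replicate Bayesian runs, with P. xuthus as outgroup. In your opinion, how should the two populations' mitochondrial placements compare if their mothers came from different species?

If I follow a mitochondrial genome through this history, it passes from mother to egg each generation, essentially without recombination. Backcrossing may replace the nuclear genes around it, but it keeps its maternal ancestry and only slowly gathers substitutions. Death, storage and extraction may fragment it, yet the stretches that amplify should retain their sequence, and reading both strands will expose most miscalls. What gets measured is therefore still the record of interest.

My first worry is that many of these molecules enter the alignment only in part. Could the empty blocks pull them onto the wrong branches? That would be serious if sequences barely overlapped, or if the shared stretch held almost no variation. Here all share 306 mitochondrial positions, with no indels to confuse the alignment. At a rough divergence of 2–4% between the main lineages, that gives about six to twelve differences, and longer sequences add more. Missing positions are treated as unknown, so I would expect weaker support near the tips, but little chance of a specimen jumping between well-separated clades. Rerunning the shared region alone would check this cheaply.

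I also wonder whether the maternal species carry distinguishable mitochondria, since introgression has left some members of this group with machaon-like haplotypes. Two such donors could look like one. That mainly limits what a shared placement would prove, and is unlikely to obscure donors as distinct as P. machaon, P. polyxenes and P. zelicaon.

So, with mothers from different, mitochondrially distinct species, I expect the two populations to fall in separate COI/II clades, each within or beside its maternal species' haplotypes. Parsimony, likelihood and Bayesian trees should agree on that separation, even if fine branching stays unresolved. EF-1α is inherited from both parents, so it may place them differently without contradicting the maternal result.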